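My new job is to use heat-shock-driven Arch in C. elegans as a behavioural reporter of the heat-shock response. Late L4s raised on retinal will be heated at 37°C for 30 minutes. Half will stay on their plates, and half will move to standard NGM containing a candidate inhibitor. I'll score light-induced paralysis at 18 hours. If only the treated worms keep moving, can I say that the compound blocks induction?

The move changes two things, since it adds a compound and also cuts off a supply before the thing that depends on it has formed. Whatever is made after a transient supply runs out stays inactive, and in a functional assay that looks the same as never having been made.

My controls go on eating retinal while Arch accumulates, and my treated worms don't. Even an inert compound would therefore look like a complete inhibitor, and I could conclude nothing about induction.

The particular fact I need is that retinal fed only before heat shock gives essentially no paralysis. The free pool seems to last no more than about 6 hours, while Arch is fully effective only at about 12. So I'll seed both inhibitor and vehicle plates with bacteria containing 500 µM retinal, transfer both groups alike, and keep them dark at 20°C until scoring. If any worms do end up on the original schedule, I'll feed them retinal for 3 hours and retest. That loads existing Arch, so restored paralysis would point to a lack of cofactor.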